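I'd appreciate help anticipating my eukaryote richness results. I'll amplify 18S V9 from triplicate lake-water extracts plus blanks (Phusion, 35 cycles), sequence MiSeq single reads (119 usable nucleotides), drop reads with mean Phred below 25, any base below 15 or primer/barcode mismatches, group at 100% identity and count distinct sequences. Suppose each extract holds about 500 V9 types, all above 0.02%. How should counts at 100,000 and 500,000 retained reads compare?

Your real types run out early. At 0.02%, the rarest should get about 20 reads out of 100,000 and 100 out of 500,000, so barring strong amplification bias, you will see essentially all 500 at either depth.

Errors keep accumulating, though, and at 100% identity each new one counts as another type. A Phred 25 base is wrong about 0.3% of the time and a Phred 15 base about 3%, so your filter still admits mistakes. If retained bases have a rough error rate of 0.02–0.1%, about 2–11% of 119-base reads will be wrong. Phusion over 35 cycles adds perhaps a few tenths of a percent of reads, plus chimeras, and these carry good quality scores. That makes roughly 2,000–11,000 erroneous reads at the lower depth and 10,000–55,000 at the higher.

Could the possible errors saturate? Each type has 357 single-substitution neighbours, giving about 180,000 altogether, before counting double errors. Errors from abundant types will repeat, slowing the rise, but you won't exhaust that pool. Blanks won't reveal these variants, because they derive from your real templates.

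Expect both counts to be far above 500, and the deeper one to be roughly three to four times higher, perhaps 2,000–8,000 against 6,000–30,000, with no plateau. The increase will be almost entirely artefact. Denoise with DADA2 or UNOISE, remove chimeras and compare at equal depth, and both counts should come out near 500. Dropping singletons alone won't suffice, since errors increasingly recur with depth.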